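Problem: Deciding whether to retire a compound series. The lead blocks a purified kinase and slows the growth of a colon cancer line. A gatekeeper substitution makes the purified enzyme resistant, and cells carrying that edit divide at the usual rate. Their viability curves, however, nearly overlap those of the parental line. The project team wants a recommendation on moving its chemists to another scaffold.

Keep the series until you have measured the mutant's phosphorylation of a separate substrate, without drug and per amount of enzyme, against wild type. Cells with a half-active kinase may grow normally by leaning on another kinase. If your lead hits both, sensitization can cancel resistance. Retest both lines with a selective inhibitor of the suspected backup and a second target inhibitor that spares it and that the mutant enzyme resists. Mutant hypersensitivity to only the backup inhibitor suggests compensation, leaving the lead's mechanism unsettled. Evidence for this effect is limited, so check before assuming it.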